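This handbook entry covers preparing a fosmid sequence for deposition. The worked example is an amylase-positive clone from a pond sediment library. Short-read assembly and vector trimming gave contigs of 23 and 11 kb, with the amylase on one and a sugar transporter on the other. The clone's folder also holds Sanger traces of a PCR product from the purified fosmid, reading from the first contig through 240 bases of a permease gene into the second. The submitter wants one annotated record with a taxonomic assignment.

The Sanger traces pass from one contig to the other without meeting vector. Two contigs call for caution when they might be independent fragments separated on both sides by complete backbones, an arrangement that short reads conceal. Here the join has been read and contains only permease sequence, so handle the clone as an ordinary single insert.

1. Merge the contigs with the Sanger consensus, because it supplies the missing bases and fixes their order and orientation.
2. Map the short reads onto the merged sequence and inspect any disagreements, because a miscalled base can create a false frameshift.
3. Predict genes again across the whole insert, since the permease was incomplete in the first assembly.
4. Mark genes that run off the two outer ends as partial, because cloning takes no account of gene boundaries.
5. Assign taxonomy from the full sequence, which offers more evidence than either piece alone.
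6. Deposit one record showing the amylase and transporter on the same insert, and state how the gap was closed so that others can trace the join.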